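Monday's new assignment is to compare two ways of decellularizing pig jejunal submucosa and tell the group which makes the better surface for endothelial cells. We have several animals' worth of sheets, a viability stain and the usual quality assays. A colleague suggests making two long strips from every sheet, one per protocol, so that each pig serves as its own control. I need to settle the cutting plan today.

Sharing a pig does not make two strips equivalent. That cut could leave me one smooth strip and one wrinkled strip, even with matching DNA, collagen and histology. Smooth tissue can support viability several tens of points higher, enough to flatter the worse protocol.

I will separate the regions by eye, randomize pieces of each to both protocols, and calculate day-7 differences within each region, counting pigs as replicates. Since the evidence comes from one laboratory, I will also check the regional gap under each protocol myself.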